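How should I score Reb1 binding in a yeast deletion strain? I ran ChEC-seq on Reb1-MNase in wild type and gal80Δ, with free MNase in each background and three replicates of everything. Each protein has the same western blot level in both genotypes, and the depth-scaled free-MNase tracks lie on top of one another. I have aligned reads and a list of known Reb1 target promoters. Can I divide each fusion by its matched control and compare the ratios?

A rushed comparison of raw fusion counts would confuse sequencing depth with binding, and could count easily cut DNA as bound. The ratio you propose, applied to scaled counts, deals with both, so go ahead.

Dividing by free MNase becomes misleading when a mutation changes the control's own expression or cleavage. The denominator then moves and creates an apparent binding difference, which calls for a reference inside each library, such as unbound transcription end sites. You report matching protein levels and superimposable control tracks, so that cause is absent here.

1. Define a window for each target, such as the 500 bp upstream of the transcription start site. Take strand into account and use identical coordinates throughout.
2. Sum the cleavage signal in those windows for all twelve libraries, and express it as counts per million.
3. Plot replicates against one another, then average those that agree.
4. Remove windows where control coverage is too sparse to give reproducible ratios. Remove the same windows from both genotypes.
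5. Calculate enrichment as log2(Reb1-MNase/free MNase), using the control from the same background.
6. Subtract wild-type enrichment from gal80Δ enrichment. Zero means no change, and −1 means that enrichment has halved.
7. Plot both enrichment distributions for your target list and compare them, for example with a Wilcoxon test. Report the median difference as well as the P value.

As an ordinary quality check, make sure known Reb1 targets stand clearly above the control in wild type. Judge any genotype difference against the scatter among your replicates, because a long gene list can make a trivial shift statistically significant. Describe the result as relative enrichment, since it does not measure absolute occupancy, and use ChIP to confirm any change on which a major conclusion rests.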